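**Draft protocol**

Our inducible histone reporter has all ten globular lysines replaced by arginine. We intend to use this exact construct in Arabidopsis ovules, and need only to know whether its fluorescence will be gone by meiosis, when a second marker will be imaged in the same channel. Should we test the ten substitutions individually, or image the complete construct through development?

**Comments**

Multiple changes within a fold can cancel one another, perhaps by destabilizing it. A histone block may thus disappear despite containing a stabilizing substitution, which misleads anyone mapping degradation sites.

That could well happen here, but you are asking only about this construct's signal. The channel is equally free whichever process empties it, and single mutants could not predict the combined behaviour. Take the second route.

1. Induce the complete construct under the intended conditions, in the lines you will use.
2. Image staged ovules through meiosis with the second marker's settings.
3. Proceed with lines whose signal has reached background by then.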